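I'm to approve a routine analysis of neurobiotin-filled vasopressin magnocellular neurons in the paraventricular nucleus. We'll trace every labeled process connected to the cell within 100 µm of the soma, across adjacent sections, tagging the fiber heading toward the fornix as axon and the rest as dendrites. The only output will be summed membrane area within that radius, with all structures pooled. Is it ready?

Choosing one axon and naming the rest by default gives me pause, because any further axons would land in the wrong bin. These cells can have several axon-like processes, so some of our tags may well be wrong. For dendritic counts or projection maps, I'd have to follow each process to its end before naming it.

To do harm here, though, a wrong tag would have to change what we measure or add up. Every connected process inside the radius gets traced, and all enter one sum. Moving a process between bins leaves that sum unchanged. I'll approve the plan as it stands.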